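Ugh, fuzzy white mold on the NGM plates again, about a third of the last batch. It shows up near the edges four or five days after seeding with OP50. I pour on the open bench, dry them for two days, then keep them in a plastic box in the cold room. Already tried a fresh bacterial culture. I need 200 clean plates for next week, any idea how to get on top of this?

Most likely, airborne spores are getting in during pouring or drying, or from the storage box, since cold rooms are notorious for mold. Growth at the edges fits both, and your fresh culture makes the OP50 an unlikely source. With the deadline, I'd fix everything at once.

1. Bag and discard the moldy plates unopened. Replace the box, or soak it in fresh 10% bleach for 15 minutes, rinse and dry it completely. Clean the bench and incubator shelves too, as ethanol alone is unreliable against spores.

2. Pour about 260 plates in the next day or two, as two separate batches. For 6 cm plates at 10 ml each, 3 liters is plenty. Use fresh sterile buffer and salts, since these go in after autoclaving.

3. Work in a laminar flow hood or biosafety cabinet, or failing that, beside a flame away from vents. Cool the agar to 55 °C to limit condensation.

4. Once set, dry the plates for about 30 minutes in the hood with lids ajar, or closed overnight in a clean cupboard. Seed in the hood too.

5. When the lawns are dry, store the plates inverted in sealed sleeves of 20, so one bad plate can't spoil the rest. Skip the cold room, as they'll be fine at room temperature for a week.

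To find the source, seal ten plates straight after pouring, ten after drying and ten after seeding, and keep them at 25 °C for five days. The earliest step that yields mold is your suspect. If all stay clean, the old bench routine or storage was responsible, and you can keep the new method.

If mold persists, add nystatin at about 50 to 100 units/ml to the cooled agar, using it for controls as well. It's also worth asking a neighboring worm lab for backup plates now, because you won't know how this batch did for five days.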